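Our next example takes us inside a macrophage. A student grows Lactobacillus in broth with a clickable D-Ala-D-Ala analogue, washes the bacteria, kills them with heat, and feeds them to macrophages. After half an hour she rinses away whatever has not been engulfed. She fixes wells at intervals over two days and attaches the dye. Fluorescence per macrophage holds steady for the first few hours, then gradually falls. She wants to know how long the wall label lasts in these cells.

Should that early plateau worry us? Think about when it would. Living bacteria inside a host can go on building wall from probe that washing left behind, even with unlabeled dipeptide present. In dL/dt = I − kL, the input I then hides the loss. In that case you would chase with a reversible synthesis inhibitor, and remove it to see whether label comes back.

But look at what she fed the macrophages. Those bacteria were dead. They cannot incorporate anything, and macrophages make no peptidoglycan. The input is already zero, so an inhibitor would have nothing to block. Her ordinary time course is the right experiment, and we can go straight to the analysis.

First, she takes the end of the uptake period as time zero and uses the same staining and imaging settings throughout. Second, she outlines each macrophage, integrates its fluorescence, and subtracts the background from cells given unlabeled bacteria and the same dye. She includes the dim cells, because dropping them would make the label seem to last longer. Third, she checks macrophage counts, since division or detachment could change the average without any digestion. Fourth, she averages within each well and plots those values against time.

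Now she fits the falling part to L(t) = A·exp(−kt) + C, counting t from the end of the plateau. Here A is the signal that will be lost, and C is the part that remains. If the curve fits well, ln(2)/k is the half-life of the declining portion. She reports the initial delay separately and gets her uncertainty from independent repeats.

And what does the plateau mean? It means just what it appears to mean, that the original label stayed in the macrophages for those hours. The later decline measures its clearance, and she can write it up that way.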